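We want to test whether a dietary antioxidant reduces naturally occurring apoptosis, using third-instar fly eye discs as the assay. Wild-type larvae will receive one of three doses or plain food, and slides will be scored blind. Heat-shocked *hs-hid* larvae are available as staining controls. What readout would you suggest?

**Reply:** You hope to measure a fall from an already modest level, with a control at the top of the scale. If an assay can't register the starting level, a real decrease looks like no change. Your *hs-hid* discs could shine while all four diets read near zero, and you might discard an active supplement.

Anti-cleaved Caspase-3 can behave this way, detecting triggered death while missing the baseline. Before feeding anything, pilot anti-cleaved Dcp-1 at 1:200 on plain-food larvae. It can detect dying progenitors just ahead of the furrow, but some laboratories find it nearly blank too, with no known explanation.

Using phalloidin as your landmark, calculate positive pixels over total pixels in the anterior eye field at fixed settings. Any signal should almost vanish with combined *reaper*, *hid* and *grim* knockdown. If the pilot is blank, cells may still be dying, but this assay cannot show a reduction.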